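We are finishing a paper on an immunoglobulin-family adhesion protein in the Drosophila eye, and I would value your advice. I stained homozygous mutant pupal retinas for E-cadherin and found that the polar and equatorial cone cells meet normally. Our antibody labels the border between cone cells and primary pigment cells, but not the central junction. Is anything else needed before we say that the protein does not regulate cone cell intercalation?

Yes, you need eyes in which only some cells are mutant. Loss throughout the retina can leave competing junctions evenly matched, whereas loss from particular cells may block the exchange.

Induce small, marked FLP/FRT clones with the same allele. In each ommatidium, genotype all four cone cells and both primary pigment cells. Your staining makes the primaries especially important.

Tabulate anterior/posterior, polar/equatorial and primary pigment cell losses separately, splitting each into one or both cells mutant. A single figure for all mosaics could conceal a strong effect.

After wild-type intercalation ends, score ommatidia as retaining the old contact, stuck at a four-way vertex, completed or missorted. Compare each class's defective fraction with wild-type ommatidia in the same eye and with homozygotes. Then see whether sensitive positions fit your staining and mosaics of the binding partner.

Excess defects in mixed ommatidia would implicate imposed differences, without establishing that natural ones drive intercalation. If you submit now, say that intercalation finishes after uniform loss and that a role for differences between neighbors has not been tested.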